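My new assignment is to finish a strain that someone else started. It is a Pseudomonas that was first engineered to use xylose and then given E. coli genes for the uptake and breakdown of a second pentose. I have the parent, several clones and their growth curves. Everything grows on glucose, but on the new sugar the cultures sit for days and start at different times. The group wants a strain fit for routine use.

Most people would add a transporter or turn up the pathway. If an imported component is already harmful or overactive, though, that adds to the damage, so I will test for one first.

The case to remember is P. taiwanensis with a XylE-containing xylose isomerase module. There araCBAD suffices for good arabinose growth, and E. coli araE can spoil it even at one copy under its native promoter. Reports from other labs are mixed, so my own strain must settle the matter.

The late cultures may already contain mutants that show me the fix. I will isolate colonies from independent cultures, confirm that they now start promptly, and sequence the cassette first. If one gene keeps acquiring stops or frameshifts, I will leave it out. If I find missense changes, I will delete the gene to see whether it is required, since an enzyme such as XylB may need adjusting yet remain essential.

Finally, I will recreate the change in the unevolved parent. Both lag and rate must match the isolates before I hand it over.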